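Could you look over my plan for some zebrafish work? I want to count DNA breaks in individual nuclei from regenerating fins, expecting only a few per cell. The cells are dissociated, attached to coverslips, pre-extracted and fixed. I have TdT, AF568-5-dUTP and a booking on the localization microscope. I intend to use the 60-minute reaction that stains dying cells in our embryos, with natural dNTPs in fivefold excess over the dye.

Reverse that ratio and incubate overnight: use 50 µM AF568-5-dUTP against 10 µM combined dNTPs for roughly 12 hours at 37 °C, protected from light and drying. Dying cells have ends to spare, whereas you need every one. Your embryo mix risks extending some without any dye, probably because TdT strongly prefers natural substrates.

Treat this as a starting point, since it comes from one laboratory's experience. Split one damaged fin preparation across several times and dNTP levels, and adopt conditions where counts above background flatten, with little signal when TdT is omitted.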